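## Dye stacking can increase as labeled sites move apart

When several subunits of an oligomer carry a rhodamine at a closely packed site, the dyes can stack into H-dimers, nearly dark pairs with blue-shifted absorbance. In a detergent-solubilized, single-tryptophan variant of the potassium channel KcsA, heavily labeled at its inner gate (position 116) with tetramethylrhodamine-5-maleimide, stacking increases as acid opens the gate and the sites separate. The dimer shoulder at 520 nm grows relative to the monomer peak at 554 nm, whether the salt is KCl, RbCl or NaCl.

The usual reading, that more dimer means closer sites, therefore gets the motion backwards and reports opening as closing.

## Why the dimer band is not a ruler

H-dimers require face-to-face alignment as well as contact. One possible reason for the reversal is that the rigid, closed helix bundle holds the dyes close but misaligned, and loosening lets them stack. Alternatively, acid-induced opening may put neighboring dyes in a position or charge environment that favors stacking regardless of flexibility. Either way, the band alone cannot tell you which way the sites moved.

The ratio of the two bands is still a workable empirical marker of state, although in KcsA in KCl its apparent midpoint lies a few tenths of a pH unit below that of gating. To learn its direction in your protein, compare the blank-corrected A520/A554 of one heavily labeled batch in two states whose site separation is independently known. A higher ratio in the more separated state means that you cannot read more dimer as closer sites.

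## Following separation with anisotropy

A workable way to follow proximity is homo-FRET, the energy transfer between identical dyes, which lowers fluorescence anisotropy as they approach. Compare heavily labeled protein with a sparse control whose labeled oligomers mostly carry one dye; about 0.4–0.6 and 0.05 dyes per subunit, respectively, work. In this KcsA variant, the extra depolarization from heavy labeling shrinks as the gate opens. Confirm that the fluorescence lifetime stays constant, because a shorter lifetime also raises anisotropy, and do not calculate distances without modeling dimers and mixed labeling.

## What to assume at other sites

The reversal isn't established for other dyes, linkers, sites or proteins, in lipid bilayers, or with triggers other than acid. The usual reading remains sound when sites move so far apart that the dyes cannot touch. Wherever the dyes could touch in both states, assume by default that stacking could change in either direction. Use the dimer band to mark a change of state, and take the direction of motion from anisotropy or independent structural evidence.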